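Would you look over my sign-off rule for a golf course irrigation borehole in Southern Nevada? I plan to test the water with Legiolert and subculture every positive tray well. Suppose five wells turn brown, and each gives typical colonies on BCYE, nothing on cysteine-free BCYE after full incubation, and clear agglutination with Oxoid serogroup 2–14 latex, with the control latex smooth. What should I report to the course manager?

The usual approach confirms by cysteine dependence and latex, and its flaw lies in rejecting samples. In Southern Nevada groundwater, some Legiolert wells containing L. pneumophila grow weakly without cysteine and fail to agglutinate, so they get wrongly dismissed.

Your five wells would all require cysteine and react with latex. They pass both tests, as most positive trays there do, and nothing is being rejected. Read the most probable number from the table, apply any dilution factor, and report that concentration as confirmed L. pneumophila, serogroup 2–14.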